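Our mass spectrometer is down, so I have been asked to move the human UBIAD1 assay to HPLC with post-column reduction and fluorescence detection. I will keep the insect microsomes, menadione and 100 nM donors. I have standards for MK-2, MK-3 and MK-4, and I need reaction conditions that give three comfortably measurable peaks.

Adding the usual prenyltransferase magnesium to every tube is tempting, but it should shrink my MK-4 peak whatever the detector. GGPP conversion is best unsupplemented in these membranes, although GPP and FPP conversion keeps improving to 30 mM. I will therefore try 0, 0.1, 1, 10 and 30 mM MgCl₂ with each donor, convert peak areas using the matching standards, and record three separate choices. Because other groups' findings are inconsistent, my own curves will decide. Any different enzyme preparation will need a fresh magnesium series and pH scan.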